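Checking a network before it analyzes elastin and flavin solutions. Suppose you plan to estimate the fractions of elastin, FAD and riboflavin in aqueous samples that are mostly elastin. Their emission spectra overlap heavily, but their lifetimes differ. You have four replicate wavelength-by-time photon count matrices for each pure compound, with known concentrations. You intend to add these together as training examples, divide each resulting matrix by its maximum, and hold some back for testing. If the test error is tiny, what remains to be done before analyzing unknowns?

Test on mixtures you have actually pipetted. Held-out sums cannot reveal how real mixtures depart from sums. With one scale factor per matrix, a network can look almost perfect on synthetic data yet be off by about ten percentage points on real samples, all but losing a minor component. Linear fitting of the full matrix can fail similarly.

The intensity pattern across wavelengths is probably responsible. The network may read small spectral mismatches as composition, or respond to noise and background in dim channels. The following preparation addresses both possibilities.

Correct the background, keep 10 ns from each decay's peak, and bin to 100 ps and 1.02 nm. Divide each reference by its concentration. Sum the references in fraction steps of 0.1 across all replicate combinations, before scaling any channels.

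Next comes the important change. Drop the dim channels, choosing the cutoff from your own signal, and divide each remaining channel's decay by its own peak. Treat synthetic and real mixtures identically. You lose spectral shape and amplify noise at low counts, but decay shapes alone can suffice, and the error can fall to about one point. This is known to work only for aqueous, elastin-rich mixtures of these compounds on one spectrometer, so check it on yours.

Train with both normalizations, each with and without dim channels. Score all four on three to five known real mixtures, including one with a minor component and one dominated by a flavin. Confirm the winner on a fresh mixture. Cross-check with brightness-corrected lifetime phasors, which are approximate but can reveal a missed component. If every version fails, check solvent, background and dye interactions, then try remeasuring the references.

Keep whole-matrix scaling if it recovers real mixtures across your working range. Otherwise, analyze the unknowns with per-channel scaling and the dim channels removed.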